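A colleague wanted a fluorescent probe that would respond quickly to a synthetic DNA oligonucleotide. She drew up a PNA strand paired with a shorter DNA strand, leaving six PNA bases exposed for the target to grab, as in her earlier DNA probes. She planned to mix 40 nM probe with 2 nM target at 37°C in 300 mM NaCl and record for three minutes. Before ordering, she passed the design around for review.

Lengthen the overhang to ten bases and record for at least an hour. All-DNA displacement levels off near six toehold bases and 10⁶ M⁻¹s⁻¹, but DNA displaces DNA from PNA much more slowly. Under these conditions, the rate keeps climbing through ten bases and only approaches 10⁵ M⁻¹s⁻¹. Time to 90% signal is 2.3/(kR), with rate constant k and excess probe concentration R. Even the longer design therefore needs about ten minutes optimistically, or half an hour if threefold slower. These estimates rest on limited sequences, so confirm them with pure target.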